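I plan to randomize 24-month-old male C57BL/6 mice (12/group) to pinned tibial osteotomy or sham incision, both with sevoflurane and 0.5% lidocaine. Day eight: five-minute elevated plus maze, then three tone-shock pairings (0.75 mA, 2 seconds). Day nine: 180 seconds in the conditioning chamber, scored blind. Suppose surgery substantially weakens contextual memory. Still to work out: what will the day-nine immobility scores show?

Immobility on day nine will combine conditioned freezing with ordinary inactivity. Weaker contextual memory reduces the first, while a painful leg could increase the second, so their relative sizes matter. As a rough estimate, three 0.75 mA pairings might leave aged sham mice freezing for 40 to 60% of the test, or about 70 to 110 seconds. A substantial memory deficit might remove a third to a half of that, roughly 30 to 45 seconds.

To conceal this loss, the leg would have to add a similar amount of complete stillness. The bone will not have healed by day nine, especially at 24 months, but pinned mice generally bear weight and move about within days. A limp can reduce speed, rearing and maze entries without stopping the sniffing, grooming and head movements that interrupt freezing. Some extra resting is plausible, but an additional half minute in a three-minute test just after handling is unlikely. Closed-arm entries and immobility before the first tone on day eight provide checks within the existing design.

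Saturation could also hide a difference if training drove both groups to nearly continuous freezing. Three two-second shocks at this intensity give robust conditioning, but usually leave room to detect a contextual deficit, particularly when a tone also predicts the shock. Sevoflurane and lidocaine clear over hours, so neither should blunt shock sensation eight days later.

The osteotomy group should therefore show less immobility than the sham group, with illustrative values of roughly 45 to 60 seconds against 90 seconds. Residual leg impairment might narrow that gap slightly, but is unlikely to erase or reverse it.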